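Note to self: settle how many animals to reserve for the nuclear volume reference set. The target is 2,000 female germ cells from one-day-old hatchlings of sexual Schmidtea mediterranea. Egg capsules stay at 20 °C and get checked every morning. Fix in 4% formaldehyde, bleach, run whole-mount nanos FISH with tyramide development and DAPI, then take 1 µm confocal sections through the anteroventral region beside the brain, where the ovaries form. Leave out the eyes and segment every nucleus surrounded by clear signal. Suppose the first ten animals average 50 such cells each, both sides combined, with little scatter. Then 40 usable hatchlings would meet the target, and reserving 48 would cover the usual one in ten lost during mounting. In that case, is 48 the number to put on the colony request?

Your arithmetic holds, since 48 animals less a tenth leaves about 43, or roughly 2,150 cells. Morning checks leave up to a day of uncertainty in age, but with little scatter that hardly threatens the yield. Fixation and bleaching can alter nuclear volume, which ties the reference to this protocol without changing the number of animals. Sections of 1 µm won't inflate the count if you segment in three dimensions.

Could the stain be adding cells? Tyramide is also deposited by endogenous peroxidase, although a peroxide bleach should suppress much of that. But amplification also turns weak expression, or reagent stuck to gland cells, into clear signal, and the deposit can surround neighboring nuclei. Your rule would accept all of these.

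Even a perfect stain would leave you assuming that every cell expressing nanos here is a germ cell. You already leave out the eyes, so you don't trust that everywhere in the head. Another somatic population beside the brain would give equally clear signal and equally tight counts.

Your pilot can't tell you whether one exists, and no argument could supply its size. It has been found experimentally in hatchlings, though on limited evidence, that only about two fifths of the nanos cells in this region also express piwi-1, which germ cells share with neoblasts. The rest are probably somatic. Your 50 cells would therefore be about 20 germ cells, and 48 animals would give roughly 860, mixed in with more nuclei of the wrong kind. Reaching 2,000 takes about 100 usable hatchlings, or 112 before mounting losses.

Put 112 on the request as a working estimate for this age. Add piwi-1 in a second channel, quenching peroxidase between developments, and segment only nuclei surrounded by both signals in single sections. That also helps reject stray deposit and signal from neighbors. Count the double-positive cells in your first ten animals, and adjust the reservation if their average differs much from 20.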